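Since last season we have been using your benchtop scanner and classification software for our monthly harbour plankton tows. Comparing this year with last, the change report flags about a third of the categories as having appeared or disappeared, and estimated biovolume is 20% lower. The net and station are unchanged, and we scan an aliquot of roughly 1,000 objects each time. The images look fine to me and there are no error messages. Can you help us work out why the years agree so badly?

My best bet is that much of the disagreement is subsampling noise. A category making up 0.1% of the catch is missed in about 37% of 1,000-object aliquots, so rare ones come and go by chance. Biovolume can also swing on a few large animals. Check whether the flagged categories mostly had fewer than five objects, and whether the 20% gap survives removing the largest 1% of objects from both years.

The quickest direct test is to scan five aliquots from one tow and run the change report between them, comparing the results with same-month differences between years. If they are similar, pool rare categories and scan 2,000 to 3,000 objects. Sieving at 1 mm and scanning all or most of the large fraction separately will steady the biovolume.

Without rescanning, you can randomly split each scan's object list in two and compare the halves, giving a noise baseline that contains no real change. Compare years using those same halves, since smaller samples miss more categories. This captures only counting noise, so it may understate variation between real aliquots or tows.

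Next I would suspect classification, especially if common categories vanished or similar ones swapped. Reprocess both years with the same model and category list, and check the flagged images by eye.

If biovolume is lower by a similar proportion every month, check the aliquot fractions, filtered volumes and pixel calibration. Rescanning a preserved sample from last year helps expose a scanner change, allowing for shrinkage.

Any remaining difference may well be real. A 20% shift between years is ordinary for harbour plankton, and monthly tows can easily miss a bloom.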